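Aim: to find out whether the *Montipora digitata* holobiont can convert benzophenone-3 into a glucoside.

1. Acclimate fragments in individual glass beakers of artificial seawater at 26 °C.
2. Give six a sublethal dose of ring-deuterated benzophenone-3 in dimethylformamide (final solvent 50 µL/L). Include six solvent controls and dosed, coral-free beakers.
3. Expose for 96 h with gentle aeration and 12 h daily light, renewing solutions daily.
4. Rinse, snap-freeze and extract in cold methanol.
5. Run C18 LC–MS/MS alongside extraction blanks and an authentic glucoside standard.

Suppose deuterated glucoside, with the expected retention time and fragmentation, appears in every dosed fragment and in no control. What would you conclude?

I start by asking whether anything besides living material could put a deuterated glucoside in those extracts. Benzophenone-3 is a common contaminant from sunscreen and plastics, but that background would be unlabelled, as would any natural coral metabolite. Ring deuterium should be stable in seawater and cold methanol, and any exchange would weaken the signal rather than create it.

Could the stock contain the glucoside, or could light and aeration generate it? The dosed, coral-free beakers argue against both, and artificial seawater offers no activated glucose donor. Glass may adsorb some parent compound, but that only lowers exposure. Dimethylformamide might feed microbes or mildly stress the coral, yet at 50 µL/L I expect little effect, and it cannot attach glucose to a phenol.

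Extraction does bring the parent compound into contact with coral sugars and skeleton. However, neither cold methanol nor calcium carbonate should drive glycosidic bond formation, and snap-freezing followed by methanol leaves enzymes little opportunity to act. A glucose adduct formed in the ion source would not be expected to match the authentic glucoside in both retention time and fragmentation. Carryover from the standard should show in blanks and controls, and an unlabelled standard would have the wrong mass anyway.

Algal symbionts or associated bacteria might perform the reaction instead of the coral's own cells. That does not threaten the stated aim, because they belong to the holobiont. Unrelated microbes in the seawater would also have been present in the coral-free beakers.

I would conclude, with high confidence, that the *Montipora digitata* holobiont can convert benzophenone-3 into its glucoside under these conditions. This leaves open which partner does it, how large the pathway is and whether it reduces toxicity. The risk of an artefact looks low, and I would go ahead as planned.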